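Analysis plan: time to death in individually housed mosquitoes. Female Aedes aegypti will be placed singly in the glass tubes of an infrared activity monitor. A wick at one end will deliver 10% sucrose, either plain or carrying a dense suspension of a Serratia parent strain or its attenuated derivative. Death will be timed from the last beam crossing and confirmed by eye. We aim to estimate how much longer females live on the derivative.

A tube with one wick leaves an exposed female nothing clean to drink, while a control female gets clean water with her sugar. Time to death would therefore include an effect of water restriction that the control cannot remove. That effect can be several times larger with an attenuated strain, shrinking the very difference we want.

Within each cohort and treatment, half the tubes will be randomized to a second wick of sterile water at the opposite end, renewed daily. The rest will receive a dry wick. All sugar wicks will follow one renewal schedule.

The primary estimate will be the strain difference in watered tubes, with dry tubes reported separately. For each treatment, we will calculate median survival with water minus median survival without it. A survival model will test the strain-by-water interaction, accounting for monitor and cohort. We assume no particular size for it, because evidence is sparse and tube humidity may matter.

Spare tubes will supply about six guts per group for selective plating at 24 to 48 hours and again later. Longer life at similar loads will suggest water stress, whereas reduced loads will leave lower intake or clearance as possible explanations.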